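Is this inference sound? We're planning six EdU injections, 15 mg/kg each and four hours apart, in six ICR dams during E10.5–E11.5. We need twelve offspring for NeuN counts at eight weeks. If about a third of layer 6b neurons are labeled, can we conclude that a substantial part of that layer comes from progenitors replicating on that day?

Best answer: Closely repeated injections in pregnancy, followed by an adult readout, do raise the question of whether enough offspring will live. Such a series becomes ruinous when it falls at a stage that tolerates it badly. At E11.5–E12.5, yours would lose almost all pups around birth, for unknown reasons, and you would need four injections six hours apart.

Your window is the preceding day, however, when this dose and spacing are workable in ICR dams. Roughly 60% reach adulthood, so six ordinary litters should comfortably supply twelve mice.

Go ahead with all six injections. Divide the cells positive for both EdU and NeuN by all NeuN-positive cells in the layer. A third is about what to expect, and would support your conclusion as worded.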